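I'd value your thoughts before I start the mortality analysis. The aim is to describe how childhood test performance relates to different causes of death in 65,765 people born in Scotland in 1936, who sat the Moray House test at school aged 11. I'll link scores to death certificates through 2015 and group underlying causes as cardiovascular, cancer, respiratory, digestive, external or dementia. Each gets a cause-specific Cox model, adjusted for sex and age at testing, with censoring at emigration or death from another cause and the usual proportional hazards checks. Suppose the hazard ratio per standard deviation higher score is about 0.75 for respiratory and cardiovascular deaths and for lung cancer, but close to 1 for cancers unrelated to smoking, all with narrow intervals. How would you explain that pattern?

I start with what the test picks up besides reasoning. It also reflects home circumstances, and childhood deprivation can shorten life, so omitting it could inflate the associations. How far? If social background correlates roughly 0.3 with score and independently changes the hazard by about 20% per standard deviation, it contributes around 0.055 to a log hazard ratio of magnitude 0.29. Removing that would move 0.75 to about 0.79. Explaining everything would take a background effect of roughly 2.5-fold per standard deviation, which seems implausible. I would expect attenuation with the pattern intact.

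Next I consider what certification and censoring do. Certificates can confuse respiratory and cardiovascular deaths, but exchanging cases between two similarly associated groups would change little, and lung cancer is comparatively well identified. Censoring other deaths is appropriate for cause-specific hazards. A general linkage or emigration artefact should also affect the other cancers, so their precise null argues against one.

That leaves me asking what lung cancer, respiratory disease and cardiovascular disease share that the other cancers lack. Smoking fits, and this cohort reached adulthood when it was common, with quitting later concentrated among the better educated and better off. As a rough illustration, a tenfold risk in persistent smokers and a fall in their prevalence from 40% to 27% would give a ratio of 0.75. The same difference gives only about 0.9 for a disease whose risk smoking doubles, so cardiovascular deaths probably involve additional pathways.

I would explain the pattern mainly by higher childhood scores predicting less lifetime smoking, with education, occupation, adult circumstances and other vascular risks contributing, especially to cardiovascular deaths. It fits that account better than a general bodily robustness protecting against every cause. I would report smoking as the likeliest pathway, while noting that demonstrating mediation requires smoking histories and social data, at least in a subsample.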